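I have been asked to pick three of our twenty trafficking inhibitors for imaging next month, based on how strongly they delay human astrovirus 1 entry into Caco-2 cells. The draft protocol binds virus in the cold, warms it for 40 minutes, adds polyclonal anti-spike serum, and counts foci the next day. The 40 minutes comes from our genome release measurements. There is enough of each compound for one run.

My shortlist depends on having enough control foci to see a decrease. Although uptake precedes uncoating, half-escape from polyclonal serum takes around two hours for this virus, so 40 minutes could leave every well sparse.

I'll first use vehicle alone, adding our serum at 0, 30, 60, 120, 180 and 240 minutes. Time zero should be nearly blank. I'll divide by matching serum-free counts, add earlier or later samples if needed to bracket 0.5, and screen at that crossing. Each inhibitor will get its own serum-free wells, and I'll shortlist the lowest ratios.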